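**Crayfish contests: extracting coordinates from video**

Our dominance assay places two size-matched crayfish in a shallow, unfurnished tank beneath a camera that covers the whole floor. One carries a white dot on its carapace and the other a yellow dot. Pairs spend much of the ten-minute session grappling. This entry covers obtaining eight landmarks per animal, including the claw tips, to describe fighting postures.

The usual choice, multi-animal DeepLabCut, drops points and swaps identities when bodies interlock, and additional labeling scarcely helps. Proceed as follows.

1. **Create a single-animal project (`multianimal=False`).** It skips assembly and returns every named point.
2. **Define 16 parts named by dot color,** such as `white_rostrum` and `yellow_rostrum`, so that the names carry identity. Link parts only within a crayfish.
3. Label both animals, including many grapples, because those are hardest. Add about 200 frames at a time until held-out accuracy flattens.
4. Compare both modes on withheld, hand-labeled fights and quiet periods, because the limited evidence comes mostly from mice.
5. Choose by correct points ÷ all ground-truth points, which penalizes gaps. A correct point has the right owner and landmark and lies within your preset tolerance.
6. Record wrong positions, wrong parts and wrong owners separately, and flag jumps or impossible lengths. This mode can make more of the first two errors.
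7. Trim footage from before both animals enter, because an absent crayfish still receives coordinates.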